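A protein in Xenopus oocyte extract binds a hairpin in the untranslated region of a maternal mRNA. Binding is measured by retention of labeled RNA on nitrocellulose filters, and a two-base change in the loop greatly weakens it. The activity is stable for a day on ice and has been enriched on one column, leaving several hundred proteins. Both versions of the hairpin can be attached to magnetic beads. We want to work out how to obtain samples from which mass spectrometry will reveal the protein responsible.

The standard design compares one wild-type pull-down with one mutant pull-down, but it can swamp the factor with background and put the factor in the control too. Following the material shows how to do better.

Let each half of the extract contain an amount F of factor. Wild-type beads capture a fraction w, and mutant beads capture a smaller fraction m. A contaminant, present in amount B, binds either with fraction s.

After one pass, the eluates hold wF and mF of factor, each with sB of contaminant. Summed over contaminants, sB can dwarf wF. If mF is detectable, rejecting everything in the control rejects the factor.

Now pass each supernatant onto fresh beads of the opposite type, assuming that the capture fractions stay constant.

| Order | Factor on second beads | Contaminant on second beads |
|---|---|---|
| Mutant, then wild type | (1 − m)wF | (1 − s)sB |
| Wild type, then mutant | (1 − w)mF | (1 − s)sB |

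The factor's ratio between samples improves by (1 − m)/(1 − w), so thorough depletion by the first wild-type beads matters most. The stickiest contaminants fall sharply in both samples, although weak binders persist.

The procedure follows from this.

1. Put the fraction in RNase-free binding buffer with titrated nonspecific competitor, and halve it. Prepare two equally loaded portions of each bead type.
2. Incubate one half with each type for about an hour in the cold.
3. Assay both supernatants on filters. If wild-type beads deplete poorly, add beads or repeat in both halves. Stop if mutant beads deplete substantially.
4. Incubate each supernatant with fresh opposite beads.
5. Wash identically, elute with salt steps, and submit the active wild-type fraction with its inactive mutant counterpart.
6. Rank enriched proteins by spectra and distinct peptides, then test the leaders for specific binding, separately and mixed.

This model is idealized and practical evidence is sparse, so measure activity after each round.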